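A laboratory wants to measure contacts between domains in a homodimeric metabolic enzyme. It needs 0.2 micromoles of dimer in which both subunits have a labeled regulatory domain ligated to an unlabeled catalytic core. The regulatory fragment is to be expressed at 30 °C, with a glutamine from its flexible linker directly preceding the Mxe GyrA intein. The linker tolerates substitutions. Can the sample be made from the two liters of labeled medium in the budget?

The glutamine next to the intein puts this budget at risk. Although cleavage tables recommend Gln, Lys and Arg, warm expression can hydrolyze approaching half of such a fusion, and a surviving Gln thioester may ligate poorly. A dimer magnifies the second problem, because the fully ligated fraction is roughly the efficiency squared. If half the subunits ligate, only a quarter of the dimers are complete.

Replace the glutamine with glycine before estimating anything, and prepare a backup junction. Glycine generally keeps around nine tenths of the fusion intact and thiolyzes better than its reputation suggests. This has not held in every laboratory, so base the decision on an unlabeled culture induced for six hours at 25 °C.

Measure survival from mass-corrected fusion and intein bands on a thiol-free gel. Release the fragment from chitin using 200 mM MESNA in strongly buffered HEPES, pH 7.4, for 12 hours or more at room temperature. Ligate near 1 mM and test enzyme activity. The budget suffices if a liter yields comfortably more than 0.1 micromoles of purified, fully ligated dimer.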